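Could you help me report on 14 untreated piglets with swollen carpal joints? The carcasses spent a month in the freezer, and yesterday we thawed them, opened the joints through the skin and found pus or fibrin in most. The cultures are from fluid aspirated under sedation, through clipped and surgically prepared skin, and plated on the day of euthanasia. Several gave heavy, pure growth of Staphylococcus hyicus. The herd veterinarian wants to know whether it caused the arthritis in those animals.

Match each culture to the lesions in the same joint, and report S. hyicus as the likely cause wherever heavy, pure growth accompanies pus or fibrin. That is the usual reading, and it holds here.

This species also lives on pig skin, so it deserves suspicion when a swab has been taken through the skin of a thawed carcass. Surface bacteria can multiply during the thaw, survive a quick flame and follow the blade inward. Such sampling calls for 70% alcohol before flaming, with normal-looking joints swabbed first to show the background.

Your fluid, however, was drawn aseptically from living animals and was already on plates before the carcasses thawed. Nothing on yesterday's knife could have reached it. You have no reason to discount these isolates or to go back for control swabs.

For each piglet, list the joint, its lesions, the organism and the amount and purity of growth. Treat sparse or mixed growth with ordinary caution, and send the convincing isolates for routine susceptibility testing so that the veterinarian can choose a treatment.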